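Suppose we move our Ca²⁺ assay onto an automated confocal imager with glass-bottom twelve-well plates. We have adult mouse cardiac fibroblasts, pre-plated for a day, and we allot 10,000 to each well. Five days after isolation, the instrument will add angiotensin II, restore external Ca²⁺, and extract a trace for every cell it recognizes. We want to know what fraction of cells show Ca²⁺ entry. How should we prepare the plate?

Ordinarily, you would disperse the cells so the software can separate them, but sparse fibroblasts become myofibroblast-like, with weaker release and potentially no measurable entry. Automation cannot recover that response. Instead, put each well's cells on dry glass in one 10 µL droplet, under 6 mm across. Keep it humidified for one to two hours, then gently add medium. Program the imager to sample inside cells at the patch center, aiming above 300 cells/mm². That number is provisional, so check it with a density series on your own plates.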